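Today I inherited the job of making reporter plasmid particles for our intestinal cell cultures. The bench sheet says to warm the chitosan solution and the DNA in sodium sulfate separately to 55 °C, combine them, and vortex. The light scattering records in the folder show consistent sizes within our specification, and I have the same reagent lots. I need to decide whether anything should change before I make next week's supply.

Mixing at 55 °C would concern me with type A gelatin and plasmid in plain water. That pairing gives much larger, less uniform particles unless the gelatin first cools to about 37 °C, perhaps because packing needs its helices. My polymer is chitosan, though, a polysaccharide with no collagen-like helices to melt, and warming it this way is routine. I have no reason to add a cooling step. I will warm both solutions, vortex them together as written, and check diameter and polydispersity against our usual specification before handing over the batch.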